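Thousands of tiny fluorescent clots can be injected into the artery supplying a rat's brain, and none be found a day later. They do arrive and block vessels, but are cleared by an undetermined route. In general, a late search cannot distinguish something that never happened from something that happened and was removed.

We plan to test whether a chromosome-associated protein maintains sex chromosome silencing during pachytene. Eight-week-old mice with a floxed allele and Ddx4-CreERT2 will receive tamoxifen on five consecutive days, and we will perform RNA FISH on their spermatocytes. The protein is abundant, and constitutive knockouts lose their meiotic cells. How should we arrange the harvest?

We too are creating something that the body may dispose of before we look. Tamoxifen corresponds to the injection, and deficient spermatocytes to the clots. The difference is that cells escaping deletion remain, so a late sample offers plausible material with intact silencing. We could wrongly blame the driver or dismiss the gene.

Abundance is no reason to wait. Nondividing spermatocytes can lose a protein in days and then die without successors, so the negative fraction rises briefly and falls.

1. Collect pilot testes 0, 2, 4, 6 and 8 days after the last injection, including tamoxifen-treated controls.
2. Count mid-to-late pachytene cells per tubule section, identifying them with SYCP3 and H1t. Spreads cannot supply these counts.
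3. Co-stain for the protein, since whole-testis blots confuse depletion with cell loss.
4. Harvest on the earliest day when most target cells are negative and numbers remain near normal. Day 2 is a starting guess based on limited evidence.
5. Confirm depletion in every experimental mouse.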